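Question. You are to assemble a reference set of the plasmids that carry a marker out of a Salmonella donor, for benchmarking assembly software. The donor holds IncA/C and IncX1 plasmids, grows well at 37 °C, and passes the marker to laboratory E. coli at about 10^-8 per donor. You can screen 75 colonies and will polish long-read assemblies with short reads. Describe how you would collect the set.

Model answer. Long-read errors are a minor concern, given the polishing.

The difficulty lies in cataloguing the outcomes of a very infrequent event. Strong selection can recover assorted rearrangements, and the cell that receives them may influence which appear. A set collected in one strain might therefore contain only fusions, omit transpositions onto IncX1, and still look complete.

The recipient can determine the products even among recA⁻ laboratory E. coli. The effect is unexplained and findings differ between laboratories, so the collection should test for it. Mate four independent donor cultures with each of DH5α, HB101 and a counterselectable non-K-12 strain. Type 25 colonies per recipient, across matings, for the marker and both replicons, and sequence representatives alongside the donor.

Finally, transform each product into one plasmid-free host and re-mate it into a common recipient and its original one. Label each entry with its source recipient and second-round frequency, since a steep increase suggests that forming the plasmid was the limiting step.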